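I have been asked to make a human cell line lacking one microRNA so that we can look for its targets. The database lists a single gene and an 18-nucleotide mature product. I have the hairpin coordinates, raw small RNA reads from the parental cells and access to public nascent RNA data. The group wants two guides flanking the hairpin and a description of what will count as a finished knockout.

Before ordering guides, I need to know where this RNA is made. Older assemblies omit most ribosomal DNA (rDNA), so an rDNA product could have been annotated at a chance match elsewhere. I expect about 2G/4^L chance matches for length L and genome size G. That is 0.09 for a human 18-mer, or more with biased composition. A perfect deletion could therefore leave a source intact.

1. I will search a telomere-to-telomere assembly with the mature sequence. The hairpin is a poor query because its flanks may belong to the wrong locus.
2. I will realign the raw reads with multimappers kept and rDNA filters off. If rDNA matches, I will quantify against one complete unit (about 45 kilobases, including the intergenic spacer), the annotated locus and housekeeping controls.
3. I will compare candidates by strand, looking for PRO-cap starts and PRO-seq 3′ ends that fit the RNA. Reads extending past the shared sequence can distinguish loci. I will confirm boundaries in another cell type.
4. For a match in the transcribed spacer, where ribosomal precursor swamps run-on signal, I need NET-seq prepared with α-amanitin and rRNA depletion. I am looking for reproducible peaks about 50 nucleotides wide with predicted hairpins.
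5. I will estimate the surviving fraction as mature output from other sources divided by total mature output. Copy number cannot supply this, since many repeats are silent.

Even a transcribed match is only a candidate, because it may yield no mature RNA. Results differ between labs, so I have to check our own cells. The deciding step is to measure mature RNA in sequence-confirmed clones beside parental cells, with a synthetic pool lacking the target as the blank. Dicer or Microprocessor depletion cannot replace that, since rDNA-matching RNAs often persist. I will call the knockout finished when the RNA is gone.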